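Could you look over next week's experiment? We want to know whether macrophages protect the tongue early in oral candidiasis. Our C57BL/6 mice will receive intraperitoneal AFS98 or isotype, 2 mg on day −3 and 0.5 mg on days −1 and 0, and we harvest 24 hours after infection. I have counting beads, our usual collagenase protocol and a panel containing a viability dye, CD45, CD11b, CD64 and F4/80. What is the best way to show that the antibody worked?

Make the loss of Langerin⁺ dendritic cells (DCs) your test of success. In the infected tongue, this short course largely removes them, while Langerin⁻ CD11c⁺MHCII⁺ phagocytes, mostly macrophages and monocyte-derived cells, stay near control numbers. Your present panel mixes the two, because tongue Langerin⁺ DCs are CD64-high. You could read their disappearance as macrophage depletion, or see the survivors and abandon a treatment that worked.

1. Add CD11c, MHCII, Langerin, Ly6C and CCR2 to the panel.
2. Keep infected, isotype-treated mice as the reference, since infection itself lowers Langerin⁺ numbers and raises Langerin⁻ numbers. Add uninfected mice with and without AFS98 to measure resident depletion directly.
3. Trim away the muscle, mince, and digest for 45 minutes at 37°C with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I. Routine digestion can leave the intraepithelial DCs behind. Strain and stain without a density gradient.
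4. Gate live CD45⁺CD11c⁺MHCII⁺ cells and split them four ways by Langerin and CD11b. Report the CD11b-low Langerin⁻ subset by phenotype, as it is F4/80-high but Batf3-dependent and its lineage is unsettled.
5. Separate Ly6C⁺CCR2⁺ monocytes within the CD11b-high Langerin⁻ gate. They are still recruited, as are neutrophils, and could conceal a loss of residents.
6. Calculate cells per tongue as cell events × beads added ÷ bead events, divided by the fraction of the digest stained. Ideally, confirm the Langerin⁺ loss in stained epithelial sheets.

This design cannot test what happens without macrophages if most of them remain. Should IL-17A responses weaken, suspect the missing DCs first, although surviving cells might also function differently.

The expected pattern rests on limited evidence at this one schedule and time point, so let your own counts decide. A nonsignificant difference still allows partial loss, and macrophages outside this gate would need separate measurement.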